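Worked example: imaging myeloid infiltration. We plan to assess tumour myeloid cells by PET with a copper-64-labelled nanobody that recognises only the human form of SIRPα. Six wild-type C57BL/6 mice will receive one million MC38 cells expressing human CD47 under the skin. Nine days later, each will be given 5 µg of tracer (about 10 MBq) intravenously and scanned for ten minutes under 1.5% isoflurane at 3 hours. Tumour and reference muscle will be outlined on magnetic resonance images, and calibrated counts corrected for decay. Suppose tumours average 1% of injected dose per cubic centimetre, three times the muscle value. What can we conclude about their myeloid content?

Reading PET uptake as cell abundance assumes that the cells carry an epitope the tracer recognises. Here the infiltrating myeloid cells come from wild-type mice and express mouse SIRPα, whereas the nanobody binds only the human protein. Human CD47 on the MC38 cells does not help, because it is SIRPα's ligand and is not the tracer's target. These animals therefore contain no specific binding site.

Could passive retention alone produce the signal? Nanobodies clear rapidly through the kidneys, but leaky vessels, a large interstitial space and poor drainage leave more in tumour than in muscle. Any released copper-64 can add to this. The tumour holds only about 50 ng of tracer equivalent per cubic centimetre, and muscle is at roughly 0.33% of injected dose per cubic centimetre. A threefold ratio over such a low background is quite plausible without binding.

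Nothing can be concluded about myeloid content, since the uptake is best read as non-specific retention. The experiment needs either human SIRPα knock-in mice or a tracer that recognises mouse SIRPα. Specificity should then be shown by blocking or an irrelevant nanobody, and uptake compared with flow cytometry of excised tumours. The wild-type group would serve as a target-negative control for the human-specific tracer.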